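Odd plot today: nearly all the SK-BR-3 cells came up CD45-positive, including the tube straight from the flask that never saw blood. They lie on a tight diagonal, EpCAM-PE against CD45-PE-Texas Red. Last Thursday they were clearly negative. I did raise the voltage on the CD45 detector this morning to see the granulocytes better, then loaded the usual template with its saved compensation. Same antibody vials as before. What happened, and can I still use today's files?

This is almost certainly undercompensation caused by the voltage change, and today's files are probably usable. PE spills substantially into the PE-Texas Red detector. Raising that detector's voltage amplified the spillover, but the saved matrix still subtracted the amount appropriate to the old setting. SK-BR-3 cells are very bright for EpCAM, so the leftover PE signal looks like CD45 and rises in proportion to EpCAM, giving the tight diagonal.

To confirm, run SK-BR-3 stained with EpCAM-PE alone at today's voltages with the old matrix. If they look CD45-positive without any CD45 antibody, you have your answer. Returning to Thursday's voltage should also make them negative again.

To rescue the data, record an unstained sample and single-stain controls for every color at exactly today's settings, ideally today. Use SK-BR-3 for PE, since the control must be at least as bright as your samples, and leukocytes or beads with the same CD45 vial for the tandem. Calculate a new matrix and apply it in place of the old one. Most digital cytometers store uncompensated values in the FCS file, so this works after acquisition. The SK-BR-3 median in the CD45 channel should then match that of unstained cells. Redraw the gates on a biexponential scale, using the PE-only tube to allow for the spread of bright cells.

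If you can't run controls, adjust the PE spillover into the CD45 channel on the flask-only tube until the population lies flat, and flag those results as provisional. You only need to reacquire if the relevant events hit the top of either detector's range, or your instrument saved only compensated data that you can't correct. Check the uncompensated plots for pileup at the upper edge.

From now on, set voltages before running compensation, and recalculate whenever a fluorescence voltage changes. Granulocytes are normally dimmer for CD45 than lymphocytes, so plotting CD45 against side scatter will usually show them well without touching the voltage.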